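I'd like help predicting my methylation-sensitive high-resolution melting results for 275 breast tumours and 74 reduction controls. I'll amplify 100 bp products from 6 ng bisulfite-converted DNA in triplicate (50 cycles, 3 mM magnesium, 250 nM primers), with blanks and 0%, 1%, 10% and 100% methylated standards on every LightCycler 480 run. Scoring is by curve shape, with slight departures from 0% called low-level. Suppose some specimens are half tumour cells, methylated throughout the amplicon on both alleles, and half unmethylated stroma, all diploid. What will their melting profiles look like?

Since both cell populations are diploid, half your starting copies will be fully methylated and half unmethylated. After conversion and PCR, the methylated copies retain a G:C pair at each CpG, while the others have A:T pairs, giving two products with distinct melting temperatures. Six nanograms represents roughly 1,800 haploid genomes, so even with heavy bisulfite damage, both should be well represented in every well.

The main thing that could alter the picture is amplification bias. Unmethylated templates often amplify better, whereas primers containing CpGs can favour methylated ones. It would take roughly a tenfold or greater overall preference to make either component hard to see, and your standards will reveal that. If the 10% standard shows both components in reasonable proportion, your mixture should too. If it already looks mostly methylated, your specimens may approach the 100% curve.

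Small differences in amplification or well temperature could also move an unmethylated curve slightly away from the 0% standard. That matters for borderline calls around 1%, but these specimens contain fifty times that proportion, so such variation could neither create nor conceal their signal.

You should see a two-step normalised melting curve, with an early drop matching the 0% standard, a plateau, and a later drop matching the 100% standard. The derivative plot should show two peaks at those temperatures, though not necessarily of equal height. The plateau should lie between those of the 10% and 100% standards, so score these specimens as clearly methylated, well above the low-level category. A single intermediate peak or broad smear would instead suggest partially methylated molecules, which your example does not contain. Your standards will bracket the level as between 10% and 100%, and you would need a 50% standard only if you wanted a closer estimate.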